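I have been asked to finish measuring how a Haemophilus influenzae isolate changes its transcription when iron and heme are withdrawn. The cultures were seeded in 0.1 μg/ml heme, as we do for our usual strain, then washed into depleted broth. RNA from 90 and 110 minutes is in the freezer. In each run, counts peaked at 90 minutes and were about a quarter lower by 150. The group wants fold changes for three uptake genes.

I am tempted to use just the 90-minute tubes, but that repeated decline puts them in doubt too. RNA can already be too erratic for Q-PCR at peak counts, probably because heme reserves run low while cells can still form colonies. Nobody can tell me how early this starts, so I need to fix the seed and check the RNA directly.

I will grow two-hour seeds at several heme levels, including 0.1 and 2 μg/ml. I expect to need about 2, though that requires testing. After washing, they will go into heme-free broth with NAD and 150 μM deferoxamine, and I will plate every half hour to 150 minutes.

At both harvest times, I will compare total RNA and target yields between independent cultures. I also want hitA, tbp1 and hxuC to rise severalfold against gyrA and drop when iron and heme return, with ompP2 unchanged.

The lowest seed level that gives lasting viability, repeatable RNA and that pattern becomes my protocol. The group's fold changes will come from those cultures.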